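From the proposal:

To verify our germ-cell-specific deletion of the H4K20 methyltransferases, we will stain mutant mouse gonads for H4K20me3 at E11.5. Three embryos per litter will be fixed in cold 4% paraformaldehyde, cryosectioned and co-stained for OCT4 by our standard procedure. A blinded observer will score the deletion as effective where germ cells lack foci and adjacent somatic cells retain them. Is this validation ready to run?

Reviewer's comments. Success is defined here as a missing signal, with a different cell type as the witness that staining worked. Such a test is only informative if the target cells would otherwise have been positive. Since sample handling can affect detection in one lineage and spare the next, that cannot be assumed.

In this tissue the assumption is unsafe. Even wild-type E11.5 germ cells can look devoid of H4K20me3 after routine fixation, amid normal somatic staining, although their mark is merely reduced. The cause may be altered epitope availability. An ineffective deletion could thus pass your test, however well blinded the observer.

Please revise before starting. Extra fixation preserves the germ cell signal, and antigen retrieval is no dependable substitute. Post-fix the washed sections for 30 minutes at 37 °C, for example in 4% paraformaldehyde, before blocking. Process control littermates alongside, and require visible H4K20me3 in their germ cells. Reserve fresh gonads of each genotype for drying-down nuclear spreads, and declare the mark lost in mutants only when both preparations agree.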